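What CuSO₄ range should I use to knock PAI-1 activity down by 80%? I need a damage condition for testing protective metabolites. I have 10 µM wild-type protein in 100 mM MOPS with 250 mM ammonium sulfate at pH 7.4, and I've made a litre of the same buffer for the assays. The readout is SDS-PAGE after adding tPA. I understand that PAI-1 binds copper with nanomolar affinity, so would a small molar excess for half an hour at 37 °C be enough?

The usual approach is to keep PAI-1 in stabilising buffer throughout, but that buffer suppresses the very inactivation you want. At 250 mM ammonium sulfate, even 1000 µM copper should leave more than half the control activity after 30 minutes. At 100 mM, the midpoint is around 150 µM. The nanomolar affinity belongs to a separate, apparently protective site, so it cannot set your dose.

Use high salt only for cold storage. When ready, combine 20 µL of protein with 30 µL of 17 mM MOPS containing copper. Correct the solutions beforehand for pH 7.4 at 37 °C, since copper acidifies them. You now have 4 µM PAI-1 in 100 mM ammonium sulfate.

Incubate with zero and 5–1000 µM final copper for exactly 30 minutes, add equimolar tPA and run non-reducing gels. Divide background-subtracted complex intensities by the incubated zero-copper lane, plot against log concentration and read off 0.2. Expect to need more than 150 µM.

These figures rest on limited data, so try both buffers initially. If the curve is flat, check the final salt before raising copper.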